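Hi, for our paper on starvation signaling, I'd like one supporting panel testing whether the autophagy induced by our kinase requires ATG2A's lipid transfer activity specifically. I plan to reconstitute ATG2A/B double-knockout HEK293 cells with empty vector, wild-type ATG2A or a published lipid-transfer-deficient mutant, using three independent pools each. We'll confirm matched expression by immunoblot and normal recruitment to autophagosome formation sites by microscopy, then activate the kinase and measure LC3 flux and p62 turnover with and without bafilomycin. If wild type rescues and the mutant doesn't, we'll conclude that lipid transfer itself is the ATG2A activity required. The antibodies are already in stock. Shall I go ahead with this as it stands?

The double knockout removes compensation by ATG2B, three pools guard against clonal quirks, and matched expression excludes simple instability of the mutant. Knockout cells accumulate LC3-II and p62 on stalled structures, which could resemble induction, but your bafilomycin comparison separates accumulation from turnover.

The harder question is what the mutant does once it arrives. ATG2A must bind the ER, engage the phagophore and partners such as WIPI4 and ATG9A, and move lipid between the membranes. Normal recruitment shows that it reaches the site, but a protein attached at only one end could look the same by microscopy. Substitutions in the lipid groove could also alter its shape or tethering. Unless the original characterization excluded these defects, failure to rescue is consistent with a need for lipid transfer without isolating it. For a supporting panel, careful wording handles this adequately.

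Then consider where the measured flux comes from. HEK293 cells deliver LC3 and p62 to lysosomes constitutively, and this also requires ATG2. Wild type would therefore restore turnover, and the mutant would fail, even if your kinase did nothing in these pools. As described, every sample has the kinase activated, so your predicted result could consist entirely of rescued basal autophagy. Induction in parental cells would not settle this, because reconstituted pools may differ in ATG2A level and responsiveness.

As it stands, the panel risks crediting the kinase with basal flux, so I would add unactivated cells for each construct, with and without bafilomycin, using the same antibodies. If activation increases flux with wild type but not with mutant or vector, report that kinase-induced autophagy requires ATG2A and is not supported by a transfer-deficient mutant that localizes normally, consistent with a requirement for lipid transfer.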